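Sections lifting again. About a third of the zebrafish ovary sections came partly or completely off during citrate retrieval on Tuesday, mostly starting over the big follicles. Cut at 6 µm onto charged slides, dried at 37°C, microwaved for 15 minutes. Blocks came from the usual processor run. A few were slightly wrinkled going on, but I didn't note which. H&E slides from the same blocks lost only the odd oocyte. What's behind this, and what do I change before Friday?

My best bet is that the sections weren't stuck down well enough to survive boiling. Drying at 37°C can leave water underneath, and big yolky follicles grip poorly, so they lift first. That would explain why H&E mostly survives. Microwave bubbling is the next suspect, followed by wrinkles and poorly infiltrated yolk.

For Friday, I'd change these, in order of importance:

1. Drain the slides upright, dry overnight at 37°C, then bake for an hour at 60°C before dewaxing. Slides you've already cut can be baked too.
2. Retrieve in preheated citrate in a 95°C water bath for 20 minutes, without bubbling. Let the slides cool in the buffer for 20 to 30 minutes and wash gently. If you must microwave, heat the buffer first and hold it below the boil on low power.
3. Let sections flatten fully on clean distilled water at 40 to 42°C and reject wrinkled ones, since folds let buffer underneath. Leave out gelatin or other bath adhesives, which interfere with charged slides.
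4. Use a fresh box of slides, and cut at 4 to 5 µm if the blocks allow, as thinner sections hold better.

If you have time, bake four spare slides from the worst block and put two through each retrieval method, with no antibody needed. If all hold, drying was the problem, and if only the microwaved ones lift, it's the boiling. Also check whether Tuesday's losses cluster by block. Chalky follicles or holes in dry sections point to poor infiltration, which needs reprocessing with longer wax steps, so use your best blocks this week.

If they still lift, try retrieval overnight at 60 to 70°C, with a positive control because the signal may change. Cut a few extra slides now so that one loss doesn't cost you the run.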